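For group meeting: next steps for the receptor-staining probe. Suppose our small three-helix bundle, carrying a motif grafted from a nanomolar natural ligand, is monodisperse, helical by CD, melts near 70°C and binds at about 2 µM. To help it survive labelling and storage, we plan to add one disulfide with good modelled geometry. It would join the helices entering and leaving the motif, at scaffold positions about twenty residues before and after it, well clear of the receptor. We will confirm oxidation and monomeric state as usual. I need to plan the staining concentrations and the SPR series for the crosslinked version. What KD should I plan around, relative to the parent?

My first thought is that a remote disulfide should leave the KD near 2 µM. But does being folded mean that the parent holds its motif correctly? CD, melting temperature and monodispersity would all look fine with slightly splayed helices. This graft binds up to a thousand times more weakly than its source. Missing contacts may explain that, but so may rarely adopting the binding shape.

Helices are stiff, so tying the far ends of the two that carry the motif could reposition it from twenty residues away. If the binding shape went from one molecule in fifty to one in two, KD would fall twenty-fivefold. That is only an illustration, and a parent that was already well aligned would gain little. Still, a gain of tenfold or more is a real possibility, and an all-micromolar series could be saturated throughout.

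I would allow for 200 nM or well below. Scout both proteins by SPR from 5 nM to 50 µM with long dissociation times, then centre a twofold series on each KD. Set the staining concentrations from those results.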